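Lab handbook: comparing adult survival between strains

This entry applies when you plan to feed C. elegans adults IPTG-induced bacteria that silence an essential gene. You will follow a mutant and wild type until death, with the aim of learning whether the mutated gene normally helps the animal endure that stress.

1. For gcn-2 on rrt-1 RNAi, induce liquid cultures with 0.25 mM IPTG. Mutants then live roughly 10% less than wild type, apparently because knockdown is incomplete, whereas 1 mM kills both about equally early.
2. For other clones or mutants, run both concentrations together, since full induction might conceal their sensitivity too.
3. Measure each genotype against identically induced empty vector, to allow for differences in normal lifespan.
4. Examine both doses before calling a result negative, and choose 0.25 mM whenever it reproducibly widens the gap.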